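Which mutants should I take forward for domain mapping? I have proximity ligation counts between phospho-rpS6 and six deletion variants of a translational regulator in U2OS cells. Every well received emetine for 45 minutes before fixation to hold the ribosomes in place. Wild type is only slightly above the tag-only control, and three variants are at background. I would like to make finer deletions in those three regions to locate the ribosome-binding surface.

Hold off on cloning, because emetine may have lowered every count. Stalled ribosomes can lose regulators that need active translation. Repeat with vehicle and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix promptly. Blot for variant abundance and for phosphorylated and total rpS6 and eIF2α. Accept the drug if wild-type (treated − background)/(vehicle − background) is near one and eIF2α phosphorylation, which marks initiation arrest, stays at baseline. Then rank the variants. Evidence for this loss comes from one protein, so include an emetine well to check yours.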